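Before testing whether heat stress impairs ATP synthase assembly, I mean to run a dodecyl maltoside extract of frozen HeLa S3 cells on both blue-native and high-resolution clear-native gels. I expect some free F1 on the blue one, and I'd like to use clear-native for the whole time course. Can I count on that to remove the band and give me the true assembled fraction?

Most people would switch gels and trust whatever remained. I can't count on that. Clear-native is the first thing to try if the band depends on blue-native conditions, but it won't remove F1 that was already loose in my extract. Even without dye, A549 cells lacking mitochondrial DNA show a very faint ATPase band, presumably free F1.

The paired run therefore has to decide this. I'll load 7 µg of the same extract each way, on 3–12% gels with 3% stacks. To give clear-native a fair test, I'll keep the package intact: Coomassie left out, a cathode buffer combining anionic and neutral detergents, and one-tenth volume each of 50% glycerol and 0.1% Ponceau S added before loading. ATP5A blots will give me F1 relative to holoenzyme.

If the shares are alike, I'll examine freezing and extraction before blaming the cells. If the clear-native share is smaller, I'll try that method for the time course.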